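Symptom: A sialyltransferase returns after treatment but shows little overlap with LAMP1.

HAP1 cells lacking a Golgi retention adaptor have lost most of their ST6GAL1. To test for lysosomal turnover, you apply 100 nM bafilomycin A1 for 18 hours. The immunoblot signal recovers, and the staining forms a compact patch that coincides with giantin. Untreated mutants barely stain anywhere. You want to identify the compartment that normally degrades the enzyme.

Likely cause: Bafilomycin may have stalled the enzyme in the Golgi, so this pattern cannot rule out lysosomal turnover.

Remedy: Start fresh wild-type and mutant cultures without it. Treat half of each with leupeptin, pepstatin A and E64d for 24 hours, then isolate lysosomes from all four. Immunoblot for ST6GAL1, including small breakdown products that staining can miss, and normalize to LAMP1. A mutant excess with fragments, or one exposed by the inhibitors, indicates delivery. Never rely on untreated fractions alone, because the evidence may already be digested. Even two negative conditions cannot exclude delivery.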